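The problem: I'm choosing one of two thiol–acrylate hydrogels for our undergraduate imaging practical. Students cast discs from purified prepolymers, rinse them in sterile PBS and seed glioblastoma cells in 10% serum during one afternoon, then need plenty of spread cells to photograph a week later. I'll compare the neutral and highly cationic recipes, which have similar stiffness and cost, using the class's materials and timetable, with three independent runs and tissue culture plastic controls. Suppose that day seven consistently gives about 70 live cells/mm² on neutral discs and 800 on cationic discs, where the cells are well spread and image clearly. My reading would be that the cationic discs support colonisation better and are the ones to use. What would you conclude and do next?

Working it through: Your reading looks reasonable, so the question is whether anything could produce that result and still let the class down.

Highly cationic surfaces can damage membranes, and some cells might die soon after seeding. However, you are counting live, spread cells on the very day the students need them. Any early losses are already included in the 800 per square millimetre. The same goes for residues leaching from the gel, since you are using the class's purified prepolymers, rinse and timetable, with no extra soaking that the students would skip.

The advantage might come from serum proteins adsorbing to the charged gel, with cells attaching to those. That is quite plausible, but the students will also use 10% serum, so it would change the explanation without changing the choice. Likewise, a day-seven count cannot separate better attachment from faster growth or better retention, but your word colonisation fairly covers all three.

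Could the images be misleading? Charged gels can bind some dyes and raise the background, but you specify clearly imaged, well-spread cells, which background staining would hardly mimic. Could there be too many? At that density each cell has about 1,250 square micrometres, equivalent to a square 35 micrometres across. That is a well-filled field, and your images would already show that crowding is not spoiling it.

Finally, a poor batch of cells or one lucky casting is unlikely to explain a roughly elevenfold difference repeated across three independent runs, with plastic controls to show the cells' general health. Stiffness and cost are similar, so neither offers a reason to favour the neutral recipe.

None of these objections survives, because your comparison is effectively a rehearsal of the practical and measures exactly what it needs. Given those results, I would be very confident that the cationic discs support better colonisation under your class conditions. Choose the cationic recipe and write it into the handout just as you tested it.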